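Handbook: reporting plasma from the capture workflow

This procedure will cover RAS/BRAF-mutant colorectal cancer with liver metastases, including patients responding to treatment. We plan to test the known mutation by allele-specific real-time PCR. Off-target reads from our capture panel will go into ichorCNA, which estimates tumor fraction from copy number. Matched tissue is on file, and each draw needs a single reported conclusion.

Most people would let a negative PCR settle the matter. With droplet digital PCR in this cancer, however, some negatives score above 5% by ichorCNA. If our assay behaves similarly, that shortcut could hide tumor DNA.

1. Run low-burden patients and healthy donors excluded from the normalization panel, because donors alone can understate background.
2. Plot scores against positive capture-panel allele fractions below 5%, because some datasets plateau near 5% and many do not. Mark any plateau unquantifiable.
3. For PCR negatives well above our floor, calculate exp(−300 × ng loaded × expected allele fraction). This is the chance of loading no mutant template, so repeat with more DNA if it is appreciable.
4. Seek the tissue's copy number pattern or a second mutation, because another estimator would share the reads' artifacts.
5. Never report zero as tumor-free, because it occurs with tumor DNA present.

A trainee asks, "How much can I trust this, and what if nothing matches?"

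A match is good evidence of a miss, but the miss rate for our PCR isn't established, and finding nothing does not prove absence. Report that draw as unresolved.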